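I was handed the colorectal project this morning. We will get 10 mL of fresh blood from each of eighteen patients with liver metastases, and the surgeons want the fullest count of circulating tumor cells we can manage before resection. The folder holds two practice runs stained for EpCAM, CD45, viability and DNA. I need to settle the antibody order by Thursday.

Tumor cells travel among leukocyte vesicles and can acquire CD45 from them, so a CD45-negative gate could shortchange these patients' counts. I'll order CD3, CD14, CD16, CD19, CD20 and CD56 for one lineage channel, using CD45 separately just to subdivide EpCAM-positive cells. That still leaves tumor cells bearing CD3, CD14 or CD16. I'll therefore sort lineage-positive, EpCAM-positive events separately for imaging and, ideally, copy-number profiling. My count will be both lineage-negative subsets plus verified lineage-positive cells, divided by 10 mL, with each subset reported beside its healthy-blood background.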